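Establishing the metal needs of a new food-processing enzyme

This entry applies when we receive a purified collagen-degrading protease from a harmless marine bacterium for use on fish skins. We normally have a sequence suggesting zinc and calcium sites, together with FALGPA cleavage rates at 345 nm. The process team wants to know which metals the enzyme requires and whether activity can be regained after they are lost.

The customary test uses one chelator followed by zinc, but a negative result may merely reflect the reagents chosen. The collagenase T peptidase domain, for example, recovers from EDTA when given zinc plus calcium, yet after overnight phenanthroline it responds to neither metal nor both. Reports from different labs are mixed, and many zinc proteases do recover from phenanthroline, so check each new enzyme.

1. Incubate separate aliquots overnight at 4 °C with 10 mM EDTA, 10 mM 1,10-phenanthroline, or no chelator, because reversibility cannot be assumed.
2. Desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2, so leftover chelator cannot capture added metal.
3. Give each no metal, 10 µM ZnCl₂, 10 mM CaCl₂, or both for 30 minutes at 4 °C, because recovery may require the pair.
4. Assay in matching buffers against the mock given both metals, since purification itself can deplete metal.
5. Adopt the chelator that allows the best recovery of lost activity. Accept a few-fold rescue from a nonzero baseline, because even overnight treatment can leave substantial activity.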